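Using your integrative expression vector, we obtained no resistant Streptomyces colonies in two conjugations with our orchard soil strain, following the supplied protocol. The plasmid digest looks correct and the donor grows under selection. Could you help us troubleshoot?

My best bet is that the standard conditions don't suit your isolate. The quickest test is to mate the same donor with S. lividans TK24 or S. albidoflavus J1074 alongside it.

If the control also fails, check the donor. Growth under plasmid selection doesn't prove that it can transfer DNA. ET12567/pUZ8002 should also grow on kanamycin and chloramphenicol, each at 25 µg/mL. Harvest it at OD600 0.4 to 0.6 and wash twice to remove antibiotics.

If only your isolate fails, count viable spores before and after heat shock, and check that they tolerate nalidixic acid alone. An isolate can grow on soy mannitol agar yet give no exconjugants there, so run casein starch agar alongside it, both with 10 mM MgCl₂ and about 10⁸ spores per mating. Then compare no heat shock with 50°C for ten minutes, and try 30 and 60 mM MgCl₂, and overlays at 16 and 24 hours. Keep plates for two weeks, since wild isolates can be slow. Restreak shiny, nonsporulating colonies on selective agar without added magnesium, which can make exconjugants resemble contaminants. If sporulation is poor, use young, fragmented mycelium without heating.

The next suspects are restriction and a missing integration site. Use a methylation-deficient donor if you aren't already, alongside S17-1, which can work better if your isolate accepts methylated DNA. Try a different integrase, such as phiBT1 in place of phiC31. If your construct carries an insert, include the empty vector, because colonies with that alone suggest toxicity.

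Should all of this fail, try protoplast transformation with unmethylated DNA.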